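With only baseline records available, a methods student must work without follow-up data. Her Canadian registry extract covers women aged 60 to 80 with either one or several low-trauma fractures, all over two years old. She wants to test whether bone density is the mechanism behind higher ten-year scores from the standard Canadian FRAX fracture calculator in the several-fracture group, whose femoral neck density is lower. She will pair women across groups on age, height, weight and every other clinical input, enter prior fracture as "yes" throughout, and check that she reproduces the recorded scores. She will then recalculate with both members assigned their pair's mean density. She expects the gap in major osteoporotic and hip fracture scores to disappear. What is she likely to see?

Let's start with what the calculator can see. Standard FRAX takes age, sex, height, weight, a set of clinical answers and femoral neck density. Previous fracture is just yes or no. So although several fractures may signal more real risk than one, both women in a pair get the same entry.

Could fracture number get in another way? Adjustments for the number or recency of fractures exist outside the standard calculation, but she isn't using them, and these fractures are all over two years old anyway. If the registry's scores included some adjustment, or used a different version or density reference, her check against the recorded scores should expose it.

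What about the pairing? Age and body size matter, and FRAX allows for competing mortality, but it works that out from the same inputs. She is matching on all of them and using the Canadian model throughout. Any slack in matching could leave a small residual, while exact matches leave density as the only difference.

Now she gives both women their pair's mean density. The relation between density and risk is nonlinear, so their new score needn't equal the average of their old scores. But it will be the same score for both, because identical inputs give identical outputs. That holds for major osteoporotic and hip fracture alike.

Does the lack of follow-up hurt? It would if she were asking why these women go on to fracture, or whether FRAX underestimates risk after several fractures. Her question is about the scores, though, and baseline records contain everything that produces them.

So she should go ahead, and she should see both gaps disappear, exactly so in exactly matched pairs. That follows from how the calculator is built, and shows that density accounts for the matched score gap, without establishing that the women's true fracture risks would be equal.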